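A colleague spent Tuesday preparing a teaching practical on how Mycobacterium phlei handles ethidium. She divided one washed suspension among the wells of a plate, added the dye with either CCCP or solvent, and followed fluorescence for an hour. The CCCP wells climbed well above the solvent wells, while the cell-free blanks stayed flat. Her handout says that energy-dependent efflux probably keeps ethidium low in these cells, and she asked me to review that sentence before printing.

Her reading is sound, and the handout can go to print.

CCCP experiments mislead when an ethidium response is used to vouch for a negative result with some other compound. A dose that raises the dye can leave a drug unchanged even when a pump from a proton-driven family helps keep that drug out. The substrates may differ in their sensitivity to the proton gradient, or the drug assay may use denser cells and longer incubations. Resolving such a case takes transporter knockdowns, a comparison of live and fixed cells, and complementation with active and inactive protein.

Here, ethidium is itself the compound of interest. She measured it in one suspension under matched conditions, and it responded. Nothing is being carried over from one substrate to another, and there is no null to explain. Her blanks also show that the rise requires cells.

She should subtract the blanks, plot both time courses, and repeat with fresh cultures as usual. Her sentence names no particular transporter and says "probably," which suits the evidence.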